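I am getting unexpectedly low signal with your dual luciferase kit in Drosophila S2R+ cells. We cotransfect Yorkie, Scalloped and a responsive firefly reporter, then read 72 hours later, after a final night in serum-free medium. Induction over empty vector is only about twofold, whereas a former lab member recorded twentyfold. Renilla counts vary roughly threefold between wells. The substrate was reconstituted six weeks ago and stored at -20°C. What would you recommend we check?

The likeliest cause is poor or uneven transfection, compounded by cell stress from the serum-free night. Aging substrate may lower counts, but should not reduce fold induction unless readings approach background.

- Check the cells first. Use healthy, low-passage cultures, seed evenly and transfect from a master mix with constant total DNA. Include a GFP well. S2R+ cells can detach during medium changes, which could explain the variable Renilla.
- Compare serum-free with complete medium at 48 and 72 hours. Starvation can suppress Yorkie activity and overall expression.
- Replace the substrate. Reconstituted firefly reagent typically lasts about a month at -20°C, so store aliquots at -80°C and prepare Renilla working reagent fresh.
- Verify the plasmids against your colleague's stocks and ratios. Excess Scalloped can repress the reporter, metallothionein promoters need copper, and UAS constructs need GAL4.

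For the quickest diagnosis, run one plate in triplicate with and without serum, then read the same lysates with old and fresh reagents, including untransfected blanks. Recovery with fresh reagent implicates storage, while recovery with serum implicates starvation. Lyse for 15 minutes with rocking and use white plates.

If Renilla becomes strong and consistent but induction stays low, thaw fresh cells and try Yorkie S168A as a positive control. Send us the raw counts and lot number if signal remains weak.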